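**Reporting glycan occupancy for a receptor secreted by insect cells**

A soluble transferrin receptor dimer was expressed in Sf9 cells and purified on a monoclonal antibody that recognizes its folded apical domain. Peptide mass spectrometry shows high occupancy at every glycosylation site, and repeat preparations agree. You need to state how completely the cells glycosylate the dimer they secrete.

Most people would first set aside sites near the epitope and report the rest. However, an antibody that depends on folding selects whole molecules, which can differ from the uncaptured ones anywhere. Even distant sites can read about 20 percentage points too high, or more, and repeats share the error.

**Remedy:** Express a His-tagged receptor in at least two independent productions. Split each harvest between the antibody and nickel resin. Isolate dimers from the nickel eluate by size exclusion and check them on a native gel, which confirms size without proving correct folding.

Analyze both portions identically, calculating occupancy as glycosylated signal divided by glycosylated plus unglycosylated signal. Compare each site's difference between routes with its variation between productions, since averaging sites hides the problem. Report the nickel and size exclusion values for secreted dimer, labeling all figures by route.

**If you cannot repurify:** Report the data as antibody-bound dimer and warn that overall vacancy may be substantially higher. Apply no fixed correction, because the evidence is thin and your antibody may behave differently.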